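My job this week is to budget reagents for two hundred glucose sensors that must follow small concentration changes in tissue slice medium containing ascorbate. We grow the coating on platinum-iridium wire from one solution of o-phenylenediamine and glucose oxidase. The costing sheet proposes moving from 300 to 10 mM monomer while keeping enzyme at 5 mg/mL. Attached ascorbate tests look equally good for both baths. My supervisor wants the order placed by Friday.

Most people would cost the dilute bath, since it blocks ascorbate and offers more enzyme per monomer. But a sealed film can hold little active enzyme, and I could end up with sensors some fifty times less sensitive. I will budget for 300 mM monomer and cut enzyme to 1 mg/mL, which should cost little or no sensitivity. Published findings are mixed, so before ordering I will coat several wires in each bath and in this alternative. The lowest ascorbate-to-glucose current ratio at our medium's concentrations will decide the purchase.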